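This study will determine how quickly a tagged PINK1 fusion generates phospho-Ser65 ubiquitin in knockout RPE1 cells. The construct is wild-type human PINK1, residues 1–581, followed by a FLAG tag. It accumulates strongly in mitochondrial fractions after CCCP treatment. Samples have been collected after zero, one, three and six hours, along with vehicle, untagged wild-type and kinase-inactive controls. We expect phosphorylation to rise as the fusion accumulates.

The analysis will proceed on that expectation. Accumulation can mislead when a membrane anchor bypasses the TOM complex or when the helix beginning at Ile111 is damaged. This fusion contains all of wild-type PINK1, so its import route and helix are intact. We will normalize PINK1 and phospho-ubiquitin to a mitochondrial loading control, express each relative to untagged wild type after three hours of CCCP, and plot both against time. Results with engineered PINK1 are mixed across labs, so the analyst should check the response against the controls already collected.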